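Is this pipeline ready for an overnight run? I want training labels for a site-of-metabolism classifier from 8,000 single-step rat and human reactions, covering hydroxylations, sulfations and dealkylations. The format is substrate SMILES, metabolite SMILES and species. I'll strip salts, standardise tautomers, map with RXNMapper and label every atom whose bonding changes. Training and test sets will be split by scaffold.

Best answer: Look at what the mapping step receives. Many right-hand sides include atoms that appear nowhere on the left. Asked to reconcile unequal inventories, a model may reuse an existing item to explain a new one, and everything calculated from that match inherits the mistake.

Your hydroxyl and sulfate groups arrive without donors. An oxygen already in the substrate can be assigned to one of them, giving positive labels to atoms that never reacted. Your classifier would be taught those false sites, and the scaffold split wouldn't expose them, because the test labels would have the same fault.

So it isn't ready yet. For pairs like yours, plan on only about half of RXNMapper's labels being exact and a third being partly right. Maximum common substructure (MCS) alignment gets around two-thirds exact, as does LocalMapper. Reused atoms probably explain the gap, and these figures rest on a single database.

Replace the mapping step with MCS and add chemical rules. For additions, label the atom gaining a neighbour. For dealkylations, label the departing carbon at the cut. Include symmetry-equivalent atoms and send complex cases for manual review. Before training, check about 140 random records, reporting exact matches separately from partial ones.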